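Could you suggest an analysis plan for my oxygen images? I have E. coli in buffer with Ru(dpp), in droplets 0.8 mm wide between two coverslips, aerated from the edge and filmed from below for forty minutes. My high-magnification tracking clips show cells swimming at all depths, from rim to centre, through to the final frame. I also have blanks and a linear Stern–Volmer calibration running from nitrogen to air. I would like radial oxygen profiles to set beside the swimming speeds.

You can convert the entire droplet. Intensity misleads when an anoxic centre makes cells stop and sediment, dimming the dye so that it suggests oxygen is present. Your cells keep swimming everywhere, so there is no settled core to exclude.

Subtract your blanks, average each frame in concentric rings, and divide by the air signal to get F. With F₀ as the nitrogen-to-air signal ratio, the fraction of air saturation is (F₀/F − 1)/(F₀ − 1). Note any crowded band at the rim, which may scatter light, and allow the edge to read below saturation.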